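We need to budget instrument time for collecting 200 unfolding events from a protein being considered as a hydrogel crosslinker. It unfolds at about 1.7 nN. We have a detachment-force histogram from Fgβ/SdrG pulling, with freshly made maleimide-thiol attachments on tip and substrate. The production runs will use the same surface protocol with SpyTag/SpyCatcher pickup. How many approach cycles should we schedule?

A detachment histogram reflects the weakest link in each tether, and a maleimide anchor's strength depends on its past. Tension promotes ring-opening hydrolysis, which strengthens it. Reversible pickup reloads surviving anchors, so its high-force tail probably comes from opened rings. Covalent tethers are pulled once, with rings mostly closed.

Let p be the probability that a cycle yields a fingerprint-verified single tether, and S the fraction of those surviving to 1.7 nN. For independent links,

S = S(tip anchor) × S(handle) × S(surface anchor) × S(other links).

N cycles yield roughly N × p × S unfoldings, so

N ≈ 200 / (p × S).

Going covalent may improve the handle factor while shrinking an anchor factor. Borrowing S from the old histogram could therefore badly underestimate N.

The mechanism is inferred and supplies no correction factor. Measure p and S in a covalent pilot at the intended loading rate, allowing for tip replacement. If S is nearly zero, extra days will not help. Keep the reversible handle, or validate hydrolyzed anchors at both ends and recalculate.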